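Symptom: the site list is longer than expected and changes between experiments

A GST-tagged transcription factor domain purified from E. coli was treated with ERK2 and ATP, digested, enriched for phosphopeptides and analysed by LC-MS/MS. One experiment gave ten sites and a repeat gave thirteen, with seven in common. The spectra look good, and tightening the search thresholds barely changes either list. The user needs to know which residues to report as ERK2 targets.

Some sites may not come from ERK2. Bacterially expressed substrates can show sporadic phosphorylation without added kinase, possibly from the host, contaminating enzymes or carryover. Stricter thresholds do not help, since scores say nothing about a phosphate's origin, and background can also appear in both lists. It may account for up to about half the sites, but evidence across laboratories is inconsistent, so determine your own level.

1. Split one substrate batch into at least three reactions with ERK2 and three without, all containing ATP. This comparison matters most.

2. Spike in equal β-casein, then use identical digestion, enrichment, acquisition and search settings. Inject controls first or place blanks between runs.

3. Tally detections for each site and condition across all covering peptides. The chance of missing a site in n independent runs is (1 − p)^n, where p is its detection probability per run. At p = 1/3, about 30% escape three controls.

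4. Extract peak areas from every run, including runs without an identification. Normalise to casein and weigh the kinase-to-control ratio against replicate variation.

5. Call a site kinase-dependent if it recurs with ERK2 and is absent from controls. If controls contain it too, treat it as a possible target until quantification confirms an increase. Do not attribute unchanged sites. If all controls are clean, assign reproducible sites directly to the kinase preparation.

6. Verify key residues by comparing radiolabelled ATP incorporation into wild-type and alanine-mutant substrate, including substrate-only and kinase-only reactions. Inactive ERK2 tests for contaminating activity, while omitting ATP shows whether background preceded the incubation.

7. Inspect coverage, since real targets can be missed, and probe doubtful regions independently, for example by immunoblot.

8. Report control data alongside each site, or say only that it was detected if controls are unavailable. Claims of site preference require occupancy measurements, and claims about cells require cellular experiments.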